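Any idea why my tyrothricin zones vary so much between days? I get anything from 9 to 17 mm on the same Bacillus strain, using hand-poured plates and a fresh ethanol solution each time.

I'd suspect agar depth and lawn density first. Tyrothricin is poorly soluble in water and diffuses slowly, so small differences in setup can move the zone edge a long way.

1. Hand-poured plates vary in depth, and thinner agar gives larger zones. Pipette 25 mL into each 90 mm dish on a level surface for a depth of about 4 mm. Use plates of similar age and dry them for the same time.
2. A heavier lawn gives smaller zones, and Bacillus cultures also vary in clumping and spore content. Grow to the same stage, vortex well and adjust to 0.5 McFarland. A single batch of spore suspension is even more consistent, if your strain sporulates well.
3. Fresh solutions bring fresh weighing errors, especially with only a milligram or two. Weigh at least 10 mg, dissolve it fully in ethanol and keep tightly capped aliquots at −20 °C. Avoid aqueous intermediate dilutions, where it can precipitate or stick to the tube.
4. Ethanol evaporates, creeps and drips from tips, which changes the dose delivered. Pre-wet the tip and load a fixed volume promptly. If you use discs, dry them completely before applying them, and always include an ethanol blank.
5. Time on the bench before incubation lets the compound diffuse ahead of growth. Fix that interval, along with the incubation temperature and reading time, and keep stacks low.

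To find the culprit quickly, test one solution on 15 and 30 mL plates, each with a standard and a tenfold lighter inoculum. Add a second, independently weighed solution to every plate, plus a commercial antibiotic disc such as chloramphenicol. In later runs, if that disc varies along with the tyrothricin, blame the plates or lawn. If it holds steady, look at your solution and loading.

With these fixed, agreement within about 2 mm is a reasonable target. If you need a firmer potency figure, switch to a broth microdilution MIC, which doesn't depend on diffusion.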